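Flies stuck in their food, dear colleague, can seem to prove a gene essential, especially when silencing it and cutting it both put them there. Yet flies born without it may walk normally. The treatments possibly cause unrelated damage that looks alike.

Two inhibitors can similarly agree that a neuron's calcium comes only from internal stores, when both are assessed in the cell body. Entry from outside, probably on the branches, goes unseen. Each pair of tests leans on one fallible observation.

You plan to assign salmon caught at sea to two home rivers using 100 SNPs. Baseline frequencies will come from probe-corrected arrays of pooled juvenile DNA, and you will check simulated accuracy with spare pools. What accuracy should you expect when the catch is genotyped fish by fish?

Your check also reuses the original way of looking, so it inherits any distortion. The spare pools are your second fly treatment, or second inhibitor. Pooling can overstate Fst even after correction, possibly because scarce alleles go unrecorded, so expect real accuracy to fall somewhat below both forecasts.

For a safer forecast, type some juveniles both ways and measure the extra Fst against one comparison population. Pull apparently fixed frequencies 0.025 away from their limits. Then nudge both rivers together, replacing each frequency f with the first Beta(kf, k(1 − f)) draw closer to the other river's. Start at k = 200, lowering it until at least the extra panel Fst is gone, and simulate again.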